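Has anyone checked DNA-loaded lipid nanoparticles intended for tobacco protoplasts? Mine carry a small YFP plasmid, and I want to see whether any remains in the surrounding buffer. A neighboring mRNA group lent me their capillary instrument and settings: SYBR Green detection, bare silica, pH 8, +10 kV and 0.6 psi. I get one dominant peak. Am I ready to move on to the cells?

Not yet, since one peak can hold both stained particles and unpackaged plasmid. They co-migrate under those borrowed conditions, although mRNA would separate.

Treat the capillary with a dynamic neutral coating for one minute, without NaOH, to suppress electroosmotic flow. Then **run at −10 kV with 0.6 psi pushing forward**. Look for DNA from the surrounding buffer in a distinct peak well ahead of the particles.

Evidence beyond plasmids of about 3 kb is lacking. Before trusting an empty early window, make sure that deliberately added YFP plasmid shows up there.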